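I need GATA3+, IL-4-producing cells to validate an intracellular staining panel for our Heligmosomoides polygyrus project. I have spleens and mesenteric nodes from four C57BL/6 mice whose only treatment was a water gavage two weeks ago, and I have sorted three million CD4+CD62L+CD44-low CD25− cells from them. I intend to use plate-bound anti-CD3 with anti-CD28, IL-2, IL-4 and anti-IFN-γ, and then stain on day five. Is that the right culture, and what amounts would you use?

Stimulate the T cell receptor in the presence of IL-4, just as you propose. Anti-CD3/CD28 becomes a problem when Th2 cells have already been primed by helminth infection and the aim is an ST2+, tissue-resident-like population. Those cells do better in IL-2 and IL-33 alone. Your mice received only water and you sorted naive cells, so priming has to happen in the dish.

Coat wells overnight at 4°C with 2 µg/mL anti-CD3 in PBS, and wash them. Seed 0.5 million cells/mL in complete RPMI containing 50 µM 2-mercaptoethanol. Add 2 µg/mL anti-CD28, 20 ng/mL IL-4, 10 µg/mL anti-IFN-γ and 100 U/mL IL-2. On day three, move the cells to uncoated wells with fresh IL-2 and IL-4, splitting them as they become crowded.

On day five, restimulate for four hours with PMA, ionomycin and brefeldin A, and stain for GATA3 and IL-4. Keep an aliquot without restimulation to set the cytokine gate, and grow a Th1 well as a GATA3-low reference. Expect more cells to show GATA3 than IL-4.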